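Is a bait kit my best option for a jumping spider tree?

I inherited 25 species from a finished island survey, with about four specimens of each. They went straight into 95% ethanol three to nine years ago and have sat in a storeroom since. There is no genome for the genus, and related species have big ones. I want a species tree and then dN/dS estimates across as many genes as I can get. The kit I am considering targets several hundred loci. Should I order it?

First extract RNA from a few of those spiders, including one from the oldest lot, and sequence amplified cDNA. People skip this because they assume storeroom specimens will give only a few dozen genes. In fact, material kept for years in 95% ethanol can yield a few thousand shared single-copy orthologs and around 90% of BUSCOs. Capture would confine your selection analysis to whatever the baits target.

Here is the full procedure.

1. Choose one animal to sacrifice and another to keep as a voucher. Blot the first on filter paper and crush the entire body to powder in a tube over liquid nitrogen.
2. Use 900 µl of TRIzol for the extraction, with 8 µl of glycogen to carry the RNA. Increase the amounts for bulky species.
3. Compare whole size distributions on a Bioanalyzer Pico chip and take the best samples forward. The hidden 28S break common in arthropods can give decent RNA a poor score.
4. Perform low-input cDNA synthesis and amplification, followed by Nextera XT preparation.
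5. Bead-select from both sides to obtain 500–700 bp fragments, and read 250 bp from each end.
6. Build transcripts with Trinity or rnaSPAdes, cluster them with CD-HIT at 90% identity, and predict coding sequences from the longest.
7. Run HaMStR against curated arachnid OrthoDB groups with an E-value below 1e-20, using OMA's de novo groups as a second opinion. For the tree, discard alignments shorter than 200 amino acids or with over 50% missing data.

Whole bodies contain meals and microbes, so screen those transcripts out. Report fragmented BUSCOs apart from complete ones, inspect 3′ coverage bias, and downsample to learn whether extra reads would pay.

Nobody can yet tell you what fraction of specimens will work, so hold on to the extras. If a species fails several times, use DNA or collect it again.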